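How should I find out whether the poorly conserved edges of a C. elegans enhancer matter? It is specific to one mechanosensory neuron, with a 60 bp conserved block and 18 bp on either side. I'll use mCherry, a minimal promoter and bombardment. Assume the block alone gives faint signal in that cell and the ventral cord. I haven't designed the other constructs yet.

"Does it matter?" hides two questions: can it be absent, and can it be different? The experiments create different spacing and junctions, so their answers needn't agree. Your block addresses only the first, and its cord expression suggests altered regulation. Stopping there could make essential edges look optional.

A core that is sufficient by itself can go completely dark between mutated edges. Nobody knows the mechanism or how common this is, so run both tests.

Build seven constructs: the intact 96 bp, three deletions (left, right, both), and three substitutions of those same stretches at unchanged length. Score the target separately from other cells in several marker-positive lines each. If a substitution is silent, don't write it off as an accidental repressor site, particularly if each side silences independently. Follow up with a different replacement sequence and intermediate native truncations.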